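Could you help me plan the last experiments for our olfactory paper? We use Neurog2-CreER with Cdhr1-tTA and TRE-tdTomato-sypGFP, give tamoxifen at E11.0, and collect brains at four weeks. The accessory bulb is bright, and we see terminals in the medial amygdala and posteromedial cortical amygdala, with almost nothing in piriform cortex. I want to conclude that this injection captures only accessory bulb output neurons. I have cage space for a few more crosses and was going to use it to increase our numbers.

Spend those cages on other reporters. TRE-tdTomato-sypGFP barely shows main bulb mitral axons, so a mixed early population can look purely accessory. More mice of that genotype would reproduce the same gap.

First, induce your present cross at E12.5, when mitral tagging peaks. If piriform cortex is still nearly empty, its emptiness at E11.0 cannot tell you whether mitral cells were tagged.

Second, and most important, repeat E11.0 with ROSA26-TRE-mGFP, keeping both drivers, the dose and the collection age fixed. If piriform axons appear and can be traced to labeled main bulb mitral cells, accept that projection. Make sure the fibers do not come from locally labeled neurons.

Third, cross the CreER driver to Tau-mGFP-nLacZ and count labeled nuclei in the main and accessory bulbs across induction times. This reads recombination more directly, and membrane GFP alone can undercount cell bodies.

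Accessory neurons do tend to be tagged earliest, but that does not make the window exclusive. For now, write that this reporter revealed axons in accessory targets and that main bulb neurons may also have been tagged.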